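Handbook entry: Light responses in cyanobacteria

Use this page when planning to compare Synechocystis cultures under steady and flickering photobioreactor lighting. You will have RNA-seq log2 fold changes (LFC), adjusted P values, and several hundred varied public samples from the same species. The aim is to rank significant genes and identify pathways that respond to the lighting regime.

1. Estimate each gene's general variability, because in several other bacteria variable genes show larger changes. In M. tuberculosis, this skews enrichment toward habitually variable pathways. Using filtered, normalized public data, fit standard deviation against mean log2(RPKM + 1) by LOESS (span 0.7, degree 1). Residual plus average fit gives plasticity, TP.
2. Correlate TP with |LFC| by Spearman's method for genes at adjusted P < 0.05, since neither effect is established in Synechocystis. Continue only with a positive trend and enough genes for stable fits. Otherwise, rank by LFC.
3. To remove the trend, fit log10|LFC| against log10(TP) for rising and falling genes separately (LOESS, span 0.5, degree 1). Combine residual e and that group's mean fit m as sign(LFC) × (10^e + 10^m). A near-zero correlation afterward checks the arithmetic.
4. Run enrichment on these scores and on LFC, to reveal which hits at adjusted P < 0.1 depend on the ranking.
5. Report both, because adjustment has no proven accuracy advantage. Confirm added pathways independently, and keep vanished ones as candidates.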